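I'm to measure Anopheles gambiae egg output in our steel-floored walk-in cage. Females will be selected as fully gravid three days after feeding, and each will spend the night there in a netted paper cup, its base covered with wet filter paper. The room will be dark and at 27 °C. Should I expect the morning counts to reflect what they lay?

A missed blood meal is the obvious worry, but selecting gravid females disposes of it. What catches my eye is a small collector surrounded by a broad reflective surface. Animals can be drawn away by surroundings that mimic their target, leaving the count short. Loose in a dark cage like this, gambiae often lay on the floor, probably taking it for water, which is why one would dimly light a dish near their shelter.

That loss requires access to the floor, though, and my females cannot leave their cups. Every egg stays with its mother, so the counts should reflect that night's laying. I'll leave the room dark and count each cup in the morning.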